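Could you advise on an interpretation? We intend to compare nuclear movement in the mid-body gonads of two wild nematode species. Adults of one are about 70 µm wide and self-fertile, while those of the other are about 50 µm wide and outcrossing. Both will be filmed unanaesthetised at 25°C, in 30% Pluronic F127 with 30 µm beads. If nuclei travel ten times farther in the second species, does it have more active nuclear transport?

You are putting bodies of different sizes into one clearance. Restraint can depend so sharply on fit that identical hardware becomes two different treatments. Cell mechanics offers a loose parallel: pyramidal and cylindrical probes pressed into nuclei can give different answers about the same drug, so the contact helps determine the apparent biology.

Your wider species will be compressed by about 57%, and the narrower by only 40%. I suspect that the narrower will slide more, and that you would credit its nuclei with the movement.

In adult C. elegans, this gel alone allows about 120 µm per five seconds. Light compression with 40 µm spacers, comparable to your thinner worms' treatment, leaves about 24 µm, while 30 µm spacers leave 1–2 µm. Mounting could thus supply your entire tenfold difference.

Flatten both species to 0.4–0.5 of their measured width, keeping 30 µm beads for the first and trying about 22 µm for the second. That scaling is an extrapolation, and even C. elegans results differ between labs, so track body-wall landmarks in each. Stay within ten minutes, which C. elegans tolerates well, check recovery, and compare nuclear movement relative to those landmarks.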